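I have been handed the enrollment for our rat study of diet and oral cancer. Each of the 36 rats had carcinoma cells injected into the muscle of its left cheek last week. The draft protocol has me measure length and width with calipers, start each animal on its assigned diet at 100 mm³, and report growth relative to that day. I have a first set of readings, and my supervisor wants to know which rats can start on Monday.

Before I assign any rat, I need an image of its tumor. My calipers will close around muscle as well as cancer. In mouse cheeks, that can produce 100 mm³ with almost no tumor present, and measuring twice would only include the muscle twice.

I will book CT and have software straighten each head using teeth and bone, register it to its mirror image, and sum the excess tissue on the left, correcting for warped voxels. That requires healthy right cheeks. I will inspect the overlays and rescan a few repositioned rats to learn the error.

I cannot assume that mouse figures apply to rats, so I will also measure tumor-free animals blind with both instruments to see what zero looks like. Then I can set entry well above the imaging floor and rescan error, randomize within blocks of imaged volume, and calculate growth from scan to scan.

If I cannot get the scanner, I will randomize everyone on one fixed day after injection, compare later absolute volumes, and strike relative growth from the protocol.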